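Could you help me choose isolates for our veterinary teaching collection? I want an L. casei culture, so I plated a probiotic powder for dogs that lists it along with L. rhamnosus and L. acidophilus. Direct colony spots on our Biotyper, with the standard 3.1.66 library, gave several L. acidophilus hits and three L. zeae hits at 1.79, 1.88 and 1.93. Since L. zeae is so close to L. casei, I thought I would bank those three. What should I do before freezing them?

Freeze them under isolate numbers for now, because they are more likely L. rhamnosus. On that library, directly spotted supplement strains of L. rhamnosus sometimes land on L. zeae in just this score range, despite having many entries of their own. Relatedness is a poor guide here. The evidence is thin, especially for pet products, so check as follows.

Start with PCR for L. rhamnosus, using an assay that excludes L. casei and L. zeae. Set up a known L. rhamnosus as positive control and L. casei, L. zeae and L. paracasei as negatives. Confirm any positive independently before naming the vial. If amplifiable DNA gives no product, proceed to L. casei and L. paracasei assays, then housekeeping gene sequencing. Don't rely on 16S to tell L. casei from L. zeae.

Meanwhile, screen more colonies, adding 70% formic acid when respotting weak ones. Better candidates would match L. casei well above 2.0, even with L. zeae close behind. Be prepared to find none, since the L. casei on labels is often L. paracasei.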